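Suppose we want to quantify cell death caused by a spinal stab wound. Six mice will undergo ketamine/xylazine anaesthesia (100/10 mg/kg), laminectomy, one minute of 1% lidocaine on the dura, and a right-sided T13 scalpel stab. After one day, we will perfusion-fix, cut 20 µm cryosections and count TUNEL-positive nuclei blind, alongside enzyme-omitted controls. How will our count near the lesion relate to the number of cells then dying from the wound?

If this count turned out wrong despite clean enzyme-omitted sections, where would I look? Those controls reveal background from detection, but they can't tell me why a nucleus contains broken DNA. I would work backwards through the tissue processing to the surgery.

Could fixation or cutting create the breaks? Delayed fixation and harsh permeabilisation can produce false labelling, but prompt perfusion and routine cryosectioning usually leave uninjured adult cord almost blank. To distort my result, an artefact would have to label a sizeable fraction as many nuclei as the wound does. It would also tend to appear across the section or along its edges, where I would notice it.

Could the operation kill cells independently of the stab? Ketamine neurotoxicity is mainly a concern in developing animals or with heavy exposure, so one standard dose, presumably in adults, is unlikely to contribute. Lidocaine can be neurotoxic, but one minute at 1% outside the dura is a slight exposure. A clumsy laminectomy could bruise the cord, though a careful one should add only scattered superficial cells, against the dense death around a scalpel track. Sham surgery would measure that contribution, but I wouldn't expect it to change the reading.

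That leaves what TUNEL itself captures. It labels apoptotic and many necrotic nuclei, misses cells that haven't yet fragmented their DNA, and can include dying infiltrating leukocytes. These limit the precision and any claim about cell type or mechanism, without breaking the link to the wound.

I therefore expect the count near the lesion to be a reasonable index of wound-induced death at one day, with little inflation from the procedure. Labelling should cluster around the right-sided track and fall away with distance. I would report TUNEL-positive nuclei per sampled area or volume, as a snapshot of that time, since cells already cleared or dying later won't be counted.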